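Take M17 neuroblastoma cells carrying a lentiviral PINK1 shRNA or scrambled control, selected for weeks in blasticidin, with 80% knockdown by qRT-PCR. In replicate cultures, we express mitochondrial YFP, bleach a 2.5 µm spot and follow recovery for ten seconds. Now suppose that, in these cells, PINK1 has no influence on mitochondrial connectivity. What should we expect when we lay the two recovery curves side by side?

Recovery over ten seconds comes mainly from unbleached YFP diffusing into the spot through continuous mitochondrial matrix. Fusion and organelle transport contribute little in that time. If PINK1 has no influence on connectivity, separation of the curves requires some other difference between the lines that alters either the network or the reporter.

One candidate is unintended silencing by the shRNA. A scrambled sequence has a different seed and does not control for this, nor does confirming 80% knockdown exclude it. To separate the curves, however, the hairpin would have to suppress a fission or fusion regulator, or stress the cells, enough to remodel the network. Seed-mediated repression is common but usually modest for each transcript, and nothing here points to such a target. Lentiviral integration and blasticidin exposure are shared by both lines. An appreciable off-target shift is therefore possible, but is not the likeliest outcome for a given hairpin.

Another candidate is the pH sensitivity of YFP. PINK1 loss could impair respiration and lower matrix pH without altering connectivity, making the reporter somewhat dimmer. A steady difference in brightness divides out when each trace is normalised to its own prebleach signal and bleach depth. Distorting recovery would require a pH change during the recording, or a large difference in reversible bleaching, and neither is likely from a modest shift in resting matrix pH.

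The two normalised curves should therefore essentially overlap, with similar initial rises, similar partial recovery at ten seconds and mobile fractions that agree within culture-to-culture scatter. If a reproducible gap did appear, a second hairpin or rescue with shRNA-resistant PINK1 would help identify its source, but no gap is expected under the stated assumption.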